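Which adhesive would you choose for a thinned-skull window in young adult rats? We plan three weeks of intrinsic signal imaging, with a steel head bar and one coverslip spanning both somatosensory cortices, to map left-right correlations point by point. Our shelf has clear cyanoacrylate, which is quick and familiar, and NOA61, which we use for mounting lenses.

Ask who decides when the layer in your light path turns solid. When the material decides, trapped air may be fixed in place before you reach it, and drying marks can emerge when it is too late to act.

On intact mouse skull, cyanoacrylate can leave lasting blind spots for this reason. I would suspect the same on thinned rat bone, where each spot would remove both ends of a left-right pair or, if overlooked, pass for poor connectivity. That is an extrapolation, and even in mice labs report mixed results.

I'd pilot the NOA61, because it remains workable until you apply UV. Let the head bar glue dry for ten minutes, place a small central drop, lower the glass, and top up through the edge gaps. Chase out all bubbles under the microscope before curing with the eyes shielded. Two to five minutes at 310–330 nm is the mouse starting point, but curing makes heat and your bone is thinned, so find the shortest effective exposure on a spare drop. Track obscured area and vessel visibility from surgery through week three before committing the cohort.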